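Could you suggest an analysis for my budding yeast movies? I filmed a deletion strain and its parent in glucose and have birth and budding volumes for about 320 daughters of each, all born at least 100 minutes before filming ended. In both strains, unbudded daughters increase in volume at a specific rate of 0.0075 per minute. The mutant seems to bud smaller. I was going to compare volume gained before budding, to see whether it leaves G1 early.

Your plan will work. Log volume gain equals specific growth rate times G1 duration, so it misleads when a mutant grows slowly. Such daughters wait about the normal time for their birth size and bud small, as though they lacked a G1/S inhibitor, and you would have to score minutes instead. Your strains share one growth rate, so less gain does mean less time.

Bin daughters across the birth volumes common to both strains, calculate ln(V_budding/V_birth), and average the mutant-minus-parent differences in bin medians. A deficit beyond the variation among parent replicates indicates earlier budding.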